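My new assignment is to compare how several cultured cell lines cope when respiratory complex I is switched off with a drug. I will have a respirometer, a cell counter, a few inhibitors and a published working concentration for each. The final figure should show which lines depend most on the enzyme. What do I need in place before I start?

I need equal blockade, and equal concentrations won't guarantee it. Lines can differ about twentyfold in the acute dose of one inhibitor and only twofold for another, so I can't borrow a conversion factor either. An underdosed line might simply look tolerant.

For each line, I'll bracket the published dose, with matched DMSO at 0.1% or less. I'll record basal oxygen consumption, then add inhibitor, oligomycin, separately titrated FCCP, and rotenone with antimycin A. I want the lowest dose that leaves no maximal respiration.

Then I'll grow parental cells and isogenic complex I knockouts with drug or vehicle for 72 hours, in high-glucose medium with pyruvate and uridine. Only the parents should slow.

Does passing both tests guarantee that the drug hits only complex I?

No. The knockout test misses side effects that leave growth unchanged. I'll also confirm the site of the block in permeabilized cells, where ATP synthesis should collapse on pyruvate/malate and persist on succinate. I'll use each dose that passes, however large, and change dose or drug wherever knockouts slow.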